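A plant biologist would naturally assume that a few days of settling into assay wells can only help seedlings. In fact, Arabidopsis left there for extra light/dark cycles shows weaker, later daily rhythms when subsequently recorded in darkness. The cause is unknown, and may involve confinement or age.

A microbiologist might similarly expect genetically identical phages to inhibit the same bacteria. Yet their range can differ severalfold according to the strain that last produced them, even after purification, possibly because that host methylates their DNA. In both cases, uniform testing leaves earlier experience intact.

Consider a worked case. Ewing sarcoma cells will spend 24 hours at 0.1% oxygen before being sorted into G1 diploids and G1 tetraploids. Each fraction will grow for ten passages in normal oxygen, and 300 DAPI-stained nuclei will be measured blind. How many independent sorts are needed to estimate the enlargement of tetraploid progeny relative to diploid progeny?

A sample size depends on the expected difference, and this one assumes that selected cells have left their past behind. Hypoxia corresponds to the wait in the wells, and sorting to the purification of the phage. The resemblance is one of pattern, so the direction must come from observation. In the one line examined, exposed diploids look normal at first but acquire enlarged nuclei over six to ten passages, possibly through delayed failure of cytokinesis. Never-hypoxic diploids hold steady. An anticipated area ratio of about 1.6, from doubled volume, could thus turn out near one however many sorts were run.

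The reference must therefore be corrected first. Sort both fractions from exposed and unexposed cultures, and normalise to unexposed diploids of equal passage. Measure all four after sorting, at intervals and at passage ten, confirming ploidy by DNA content. Then calculate replication from the variation between pilot sorts in that corrected ratio.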